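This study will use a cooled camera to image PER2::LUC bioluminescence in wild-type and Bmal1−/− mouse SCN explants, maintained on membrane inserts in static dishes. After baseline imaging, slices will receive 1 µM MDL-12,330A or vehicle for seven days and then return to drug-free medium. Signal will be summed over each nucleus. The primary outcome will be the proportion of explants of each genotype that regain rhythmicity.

**Endpoint.** Final recovery status will be assigned after a second washout for any mutant still arrhythmic after the first. Wild-type explants recover immediately from chronic MDL-12,330A, while Bmal1−/− explants usually restart only after being washed again. An endpoint timed to wild-type recovery would therefore overstate mutant loss, whichever detector collects the light. Because this pattern has been described qualitatively and not as a rate, no particular recovery percentage is assumed.

**Schedule.** Each washout will consist of moving the membrane to a new dish of fresh, drug-free medium. In the absence of an established interval, we will use five days between transfers and seven days of imaging afterward. Regions will be realigned after each move.

**Scoring.** We will fit the baseline of each trace and locate peaks individually. Repeated peaks will count as recovery even at irregular spacing, since untreated mutant intervals vary widely around 18 hours.

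**Reporting.** Cumulative recovery will be tabulated by genotype after each washout. The primary comparison will count a mutant as unrecovered only if it remains arrhythmic through the final seven days.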